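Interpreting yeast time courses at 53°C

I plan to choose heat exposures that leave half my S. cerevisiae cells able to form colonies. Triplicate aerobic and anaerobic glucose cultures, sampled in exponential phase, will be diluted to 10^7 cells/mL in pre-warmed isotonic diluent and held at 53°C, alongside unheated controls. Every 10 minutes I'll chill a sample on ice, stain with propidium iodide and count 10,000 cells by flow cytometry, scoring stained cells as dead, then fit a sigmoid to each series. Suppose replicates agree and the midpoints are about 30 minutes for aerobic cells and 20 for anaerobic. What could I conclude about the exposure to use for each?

Imagine that you heat for 30 and 20 minutes and get nearly empty plates, despite clean controls and tidy sigmoids. The unchecked step would be equating dye exclusion with the ability to form a colony. Propidium iodide enters only once the membrane fails, whereas heat can irreversibly damage proteins and prevent division well before that. Unheated cells both exclude dye and grow, so they cannot reveal the gap.

For your midpoints to work, the two kinds of failure would have to nearly coincide. That is unlikely in exponential-phase glucose cultures, which are especially heat sensitive. At 53°C, I would roughly expect half to lose colony-forming ability within a few minutes, possibly well before your first heated sample. The lag before staining could also differ between cultures, because anaerobic growth changes membrane lipids.

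You could conclude that anaerobic cells become permeable sooner, but 30 and 20 minutes will probably leave far fewer than half able to form colonies, and the 3:2 ratio may not carry over. Choose each exposure by plating serial dilutions after about 0, 0.5, 1, 2, 4, 6, 10 and 20 minutes, then interpolating to 50% of the unheated count. If killing is too fast to time reproducibly, try about 50°C.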